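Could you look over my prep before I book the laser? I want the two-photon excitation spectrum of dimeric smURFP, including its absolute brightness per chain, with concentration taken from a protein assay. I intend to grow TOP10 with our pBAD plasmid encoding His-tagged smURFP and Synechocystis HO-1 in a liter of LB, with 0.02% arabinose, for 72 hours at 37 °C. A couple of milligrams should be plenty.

Inducing hard and counting every chain as a fluorophore is customary, but it could put your brightness about fivefold too low. Under your conditions, only around one chain in five may contain biliverdin.

Cut the arabinose to 0.002%, which can bring that to roughly nine in ten. I wouldn't bank on the exact figures, as their reproducibility is untested. Purify small cultures at both concentrations and compare A642/A280, your index of loading, along with yield. Expect less protein, and use the pilot to size the culture.

An absolute measurement also justifies filling the remaining sites. Shake the purified low-arabinose protein at 40 µM with 400 µM biliverdin in PBS with 10% fetal bovine serum at 37 °C for 24 hours, then run it over nickel again to remove free biliverdin. This can fill both sites in almost every dimer. Get the final occupancy from intact-protein LC-MS.

Go with 0.002% if the ratio climbs and you can reach your two milligrams, and book the laser for after the mass measurement.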